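Low diversity in a strictly filtered genome dataset is easily taken for a fact about the population. But requiring each DNA position to be readable in almost every individual removes variable positions most often, so the filter itself erases diversity.

A milk sample can look similarly free of fluorinated pollutants if the magnetic particles that captured them are rinsed with acetone. The rinse releases them, probably because their binding is partly hydrophobic. Both procedures discard the target during preparation, a risk we ask our users to consider.

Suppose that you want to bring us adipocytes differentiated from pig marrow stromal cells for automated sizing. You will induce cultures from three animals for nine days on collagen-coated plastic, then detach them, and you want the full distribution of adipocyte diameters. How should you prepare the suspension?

Keeping one layer after a spin would act as your filter, with the other layer as your rinse. If fat-rich cells rise while leaner adipocytes sink, the surface will probably overstate diameter and the pellet understate it.

We cannot predict how your culture will divide. Mouse ear and human marrow cultures can produce floating adipocytes, whereas day-six mouse OP9 cultures pellet across their whole 7–40 µm range, and no explanation is established.

Please bring a mixed, unspun aliquot as the reference distribution. Spin the remainder gently and bring both pellet and supernatant, surface included, so that we can compare counts and diameters. If you also need purified cells, harvest and wash any floating layer. For sinking adipocytes or defined sizes, book gentle size separation.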